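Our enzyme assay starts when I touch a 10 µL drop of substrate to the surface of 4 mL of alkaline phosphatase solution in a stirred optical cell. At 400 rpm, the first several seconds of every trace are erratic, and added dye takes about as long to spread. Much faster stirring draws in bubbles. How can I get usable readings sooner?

Try releasing the drop about 3 cm above the liquid. Such a fall can make mixing five to eight times faster, rivalling the three- to fivefold gain from doubling speed. It may achieve nothing if circulation is weak, so vary both settings together.

Clamp the pipette at 0, 1.5 and 3 cm, and use three bubble-free speeds at each height. Film four dye additions per pairing, timing 95% of the approach to uniform colour. Adopt a setting only if its advantage exceeds the scatter, because these gains are unverified for your cell.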